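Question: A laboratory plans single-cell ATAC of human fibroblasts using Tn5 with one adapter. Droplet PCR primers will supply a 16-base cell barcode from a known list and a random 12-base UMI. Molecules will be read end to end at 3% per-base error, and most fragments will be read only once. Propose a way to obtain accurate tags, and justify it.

Model answer: A random label has no reference list, so checking it requires a second reading. Few fragments here have duplicate reads, but each strand has two ends that can pair with each other. Wherever that is so, one end may be synthesised from the other, placing a second reading within the same molecule.

The paired sequences here are the adapters. They probably form a transient hairpin in which the untagged 3′ end copies the strand's barcode and UMI. An analyst who assumed independent ends would take two imperfect readings for two different UMIs, and lose the chance to compare them.

Most dual-barcode reads from this chemistry do carry one UMI twice, about 80% on one platform, and they are normal products. To use them, extract both tags and reverse-complement one. Reconcile the cell barcodes with each other and the list, setting aside irreconcilable pairs.

Exact UMI agreement is too strict, since 0.97^24 is only about 48%. Instead, choose an edit-distance cutoff that rarely admits pairs shuffled within a cell. Within the cutoff, correct the two copies against each other, using base qualities to help settle disagreements. Beyond it, a second primer has probably tagged the other end, so retain those reads with their UMIs separate, alongside the single-barcode reads.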